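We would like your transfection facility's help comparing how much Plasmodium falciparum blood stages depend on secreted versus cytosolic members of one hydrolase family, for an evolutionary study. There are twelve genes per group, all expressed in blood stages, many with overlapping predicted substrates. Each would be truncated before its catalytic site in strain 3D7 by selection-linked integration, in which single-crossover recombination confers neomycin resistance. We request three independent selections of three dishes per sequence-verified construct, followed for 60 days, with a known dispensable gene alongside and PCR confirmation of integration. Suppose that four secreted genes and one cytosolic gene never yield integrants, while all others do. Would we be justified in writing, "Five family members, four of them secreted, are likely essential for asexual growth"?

The sentence requires that failure to recover integrants be better explained by lethality than by failure of the method.

Nine dishes followed for 60 days make bad luck unlikely, although a severe growth defect could still be missed. Sequencing excludes faulty constructs, and the dispensable control shows that transfection and selection work. Secretion might carry the resistance protein away from the cytosol, but eight successful secreted targets exclude a general block.

Failure specific to a locus remains possible. Truncation before the catalytic site limits the length and position of the homology arm, which affects recombination. Resistance then depends on the target's own promoter and on the resulting fusion yielding enough active marker. Expression in blood stages does not establish sufficient strength or duration for survival under drug. Such failures would recur in every dish while the control, at another locus, succeeded. PCR confirmation of recovered lines cannot explain the missing ones.

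The size of this risk matters. Nineteen successes show that the method usually works, but an illustrative technical failure rate of 10 to 20% would produce about two to five failures among 24 dispensable genes. Overlapping substrates also make redundancy plausible, lowering the prior expectation that any one member is essential. Technical failure could therefore account for much of the result. Nor does four of twelve versus one of twelve establish a group difference, since Fisher's exact test gives a two-sided p of about 0.3.

The proposed sentence is therefore not yet justified. The supported wording is, "Five family members, four of them secreted, could not be disrupted by selection-linked integration." For those five, selection should be repeated alongside a construct with the same homology arm and a recodonized sequence restoring the full protein. "Likely essential" becomes defensible wherever the restoring construct integrates and the truncating one again fails.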